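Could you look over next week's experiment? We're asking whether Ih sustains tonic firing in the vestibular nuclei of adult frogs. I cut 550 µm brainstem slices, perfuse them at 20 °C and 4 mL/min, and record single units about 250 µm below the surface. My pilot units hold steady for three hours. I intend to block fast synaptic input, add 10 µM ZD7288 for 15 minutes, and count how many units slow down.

Budget for about 90 minutes of ZD7288, and let the current itself set the final duration. Thick, cool spinal slices can need 70–90 minutes for nearly full block, and your deep cells may be similarly hard to reach. At 15 minutes, you could wrongly conclude that Ih hardly matters. The spinal estimate is thinly supported and may not transfer to frogs.

1. Patch a few neurons 250 µm down, at 20 °C and 4 mL/min. Repeatedly apply 1.5-second voltage steps from −60 to −130 mV, subtracting instantaneous from steady-state current to obtain Ih.
2. Add the drug and plot 1 − I(t)/I(baseline). Choose an exposure on the plateau near complete block. A steady spike rate cannot tell you this, because cells can fire with only part of their Ih.
3. For extracellular runs, collect 10 minutes of baseline and 30 in synaptic blockers, then add ZD7288 for the chosen time.
4. Compare the last five minutes of each drug period, scoring a fall of at least 80% as inhibition.
5. Interleave vehicle runs of equal length and monitor spike shapes. Prolonged ZD7288 has other targets, so interpret silencing cautiously.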